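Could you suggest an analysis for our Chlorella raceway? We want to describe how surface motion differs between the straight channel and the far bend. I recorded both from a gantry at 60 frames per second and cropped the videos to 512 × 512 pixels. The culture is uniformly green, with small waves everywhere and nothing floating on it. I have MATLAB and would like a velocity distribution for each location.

Use `vision.PointTracker`, MATLAB's Kanade-Lucas-Tomasi tracker, but change its settings first.

1. Most importantly, raise `BlockSize` to `[129 129]` and lower `NumPyramidLevels` to 1. Your waves look alike and keep changing, so even the default 31-pixel patch may latch onto the wrong one and record a large false velocity. Matching many waves together, and searching only nearby, makes that less likely.

2. Set `MaxBidirectionalError` to 8. The 0.25-pixel cutoff appropriate for solid objects can eliminate most trajectories on water.

3. Find points with `detectMinEigenFeatures` on many seed frames, then track 32 frames forward and 32 backward. Successive position differences give velocity in pixels per frame.

4. Pilot widths of 31, 65 and 129 at both locations, since this recipe was tuned qualitatively on little footage. Replay the tracks over the video, look for isolated spikes and note the fraction retained. Go smaller only if jumps stay just as scarce.

Overlapping windows are not independent replicates. Also, you will be measuring the visible pattern, which may travel at a different speed from the culture.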